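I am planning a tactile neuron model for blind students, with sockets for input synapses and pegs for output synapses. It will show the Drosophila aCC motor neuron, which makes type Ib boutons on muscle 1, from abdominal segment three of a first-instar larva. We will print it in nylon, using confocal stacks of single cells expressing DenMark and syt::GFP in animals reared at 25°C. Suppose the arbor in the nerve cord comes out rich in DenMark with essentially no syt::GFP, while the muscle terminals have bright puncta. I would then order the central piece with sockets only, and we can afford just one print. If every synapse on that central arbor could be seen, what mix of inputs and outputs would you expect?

The obvious reading is that the central arbor is purely postsynaptic, but the markers could mislead in a few ways.

Syt::GFP marks vesicles, so a small release site with few vesicles might escape confocal detection. A first instar has also had little time to accumulate the label. However, bright muscle terminals would show that it is made, transported and concentrated at release sites in that very cell. Rare weak sites could remain hidden, but a substantial population is unlikely.

DenMark is an overexpressed mammalian adhesion protein, ICAM5, fused to mCherry, so it could conceivably alter the developing arbor. It also marks dendritic membrane, not individual synapses. Yet to create a false result here, it would have to erase central outputs while sparing those on the muscle, and there is no good reason to think aCC has such outputs to lose.

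Could the dendrites themselves be mixed? Many insect interneurons intermingle inputs and outputs, and some locust motor neurons make central outputs. Larval Drosophila type I body wall motor neurons, however, have essentially postsynaptic central arbors even at electron microscope resolution, which depends on neither label. The aCC cell belongs to this class, collecting premotor input in the nerve cord and releasing glutamate at the muscle.

Finally, seeing every synapse would include gap junctions, which neither marker reveals. The aCC cell can be electrically coupled to other neurons, but those contacts do not fit a one-way peg and socket scheme, so they would not justify adding pegs.

I would therefore expect the central chemical synapses to be virtually all inputs, with no outputs or at most a stray one or two. I am highly confident of that overall picture, though less sure of a literal zero in any one cell. Order the central piece with sockets only, and put the pegs on the muscle 1 boutons.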